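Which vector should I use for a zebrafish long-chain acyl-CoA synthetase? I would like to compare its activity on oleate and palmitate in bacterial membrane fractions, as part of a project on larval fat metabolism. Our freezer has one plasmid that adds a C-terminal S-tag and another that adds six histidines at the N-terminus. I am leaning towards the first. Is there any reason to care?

Yes. Start with the N-terminal histidines, and end the full-length coding sequence with its own stop codon so that nothing trails from the vector.

The warning comes from a human relative, ACSL6 isoform 2. In E. coli membranes, its C-terminally S-tagged form has around a tenth of the activity of its N-terminally His-tagged form, and can seem dead. That might reflect the end that is tagged or the S-tag itself. Labs do not all get the same result, and the effect is not established for your fish enzyme, so test it before mistaking a weak fusion for a weak enzyme.

Build untagged, N-tagged and C-tagged versions in one backbone and grow them separately. For three independent membrane preparations, take initial rates at 5 μM and saturating fatty acid. Calculate (rate − empty-vector rate)/ACSL amount, using one antibody that recognises the enzyme itself.

Once the untagged version is clearly active, adopt whichever tagged version agrees with it. If both disagree, compare oleate and palmitate using the untagged enzyme.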